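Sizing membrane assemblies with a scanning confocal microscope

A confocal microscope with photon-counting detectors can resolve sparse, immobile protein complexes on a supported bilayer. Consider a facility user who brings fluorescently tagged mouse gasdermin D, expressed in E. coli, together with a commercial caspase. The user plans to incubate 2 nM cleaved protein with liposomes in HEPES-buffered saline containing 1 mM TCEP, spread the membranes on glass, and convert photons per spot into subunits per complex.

The most important change to this plan is to leave out the TCEP. At nanomolar gasdermin D concentrations, 1 mM TCEP, DTT or 2-mercaptoethanol can markedly suppress stable membrane association. Uninserted protein washes away before scanning, so even perfect photon counting describes only the remainder. Findings vary among laboratories, and the procedure therefore includes a local check.

1. Prepare dilution and incubation buffers from neutral HEPES-buffered saline without reductant. For both gasdermin and caspase, divide the stock's reductant concentration by its dilution factor, then add the contributions. No safe low dose is known, so exchange buffers where needed.
2. Establish whether the cysteines are already modified, since bacterially expressed protein can be S-acylated, chiefly at Cys192. Block free thiols with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture the released thiols and immunoblot. Include C192A and a sample without hydroxylamine.
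3. Incubate 2 nM cleaved protein for one hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then form the bilayer. Even acylated protein needs anionic lipid. If spots overlap, dilute after incubation, because concentration affects assembly size.
4. Scan this sample beside an uncleaved control and a sample containing 1 mM TCEP. Calculate density as spot count times dilution factor divided by scanned area. Both controls should be sparser. The TCEP comparison measures the loss in this preparation, and any unavoidable reductant should be titrated likewise.
5. Only then fit photons per spot with Gaussians at integer multiples of a monomer standard, recorded with the same power, pixel size and dwell time. Correct for nonfluorescent tags. Expect mostly dimers and trimers at 2 nM and larger complexes at 20 nM.

Normal density does not establish pore formation, which needs a functional assay. Nor does sensitivity to TCEP prove that an acyl anchor was removed, since reductants may also disturb transient thiol interactions.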